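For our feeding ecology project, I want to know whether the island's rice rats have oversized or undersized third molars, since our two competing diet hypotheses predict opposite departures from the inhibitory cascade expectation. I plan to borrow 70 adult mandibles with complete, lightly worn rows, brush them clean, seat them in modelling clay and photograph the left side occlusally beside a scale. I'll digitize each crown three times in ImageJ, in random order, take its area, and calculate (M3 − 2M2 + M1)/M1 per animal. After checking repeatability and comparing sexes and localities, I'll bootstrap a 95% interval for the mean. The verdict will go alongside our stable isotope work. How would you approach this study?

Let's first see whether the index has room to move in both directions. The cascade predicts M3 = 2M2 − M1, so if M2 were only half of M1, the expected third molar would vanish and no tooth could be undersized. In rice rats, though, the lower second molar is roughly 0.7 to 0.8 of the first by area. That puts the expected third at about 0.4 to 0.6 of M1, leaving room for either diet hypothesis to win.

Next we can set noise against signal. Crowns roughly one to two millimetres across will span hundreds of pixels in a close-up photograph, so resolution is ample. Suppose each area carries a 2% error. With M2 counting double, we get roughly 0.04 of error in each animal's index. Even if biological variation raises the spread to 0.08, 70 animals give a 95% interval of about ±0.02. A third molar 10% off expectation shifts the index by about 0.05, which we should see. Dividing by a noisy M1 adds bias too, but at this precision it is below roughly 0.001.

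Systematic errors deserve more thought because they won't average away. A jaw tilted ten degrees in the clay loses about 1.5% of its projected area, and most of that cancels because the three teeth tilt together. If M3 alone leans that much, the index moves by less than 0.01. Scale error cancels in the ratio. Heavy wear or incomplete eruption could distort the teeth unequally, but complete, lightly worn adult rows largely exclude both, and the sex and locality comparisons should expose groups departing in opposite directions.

So the area index should be measured well. But the hypotheses speak of size, and crown length is as ordinary a measure of that as area. Would the two have to give the same sign?

Each area ratio is roughly a length ratio times a width ratio, and a rice rat's long first molar, squarer second and tapering third are not scaled copies of each other. Suppose lengths run 1, 0.72 and 0.52. The predicted third is 0.44, so the index is +0.08. If widths run 1, 1.05 and 0.85, areas become about 1, 0.76 and 0.44, and the index is about −0.07. The broad second molar raises the prediction while the narrow third falls short of it. With intervals of ±0.02, we could confidently support either diet from identical teeth. These numbers are only illustrative, but the shapes are plausible, and area alone can't show whether your rats are like this.

I would keep the design and add maximum crown length and width from the same photographs, running the whole analysis separately for length and area. We call the third molar oversized or undersized only if both 95% intervals lie on the same side of zero. If they don't, we report each result with its measure and look at the width ratios before linking either to the isotopes.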